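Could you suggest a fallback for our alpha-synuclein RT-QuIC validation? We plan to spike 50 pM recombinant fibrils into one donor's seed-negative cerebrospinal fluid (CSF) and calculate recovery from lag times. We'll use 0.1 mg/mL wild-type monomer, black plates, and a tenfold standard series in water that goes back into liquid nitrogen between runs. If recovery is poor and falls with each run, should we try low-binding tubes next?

Look first at your reference, which collects another round of handling every time you use it. Recovery is a ratio, so a reference that gains activity looks just like a sample that loses material.

Your water series is liable to do exactly that. One freeze and thaw can markedly shorten its lags, particularly at the dilute end, and five shorten them further. Fragmentation may be why, though that is unproven. Fibrils in CSF show no obvious change over five cycles, so an intact spike would seem to dwindle, and new tubes wouldn't help.

Try fresh dilutions from single-use aliquots of concentrate instead. To size the effect, run whole series given zero, one and five cycles in each diluent together, with replicates and unseeded controls, in three independent experiments. Compare slopes as well as lags.

Any remaining gap may come from CSF itself, which helps seeding in some hands and hinders it in others. Put the same spike into several donors' negative CSF alongside water, move your calibration into negative CSF, and regard amounts compared between donors as rough.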